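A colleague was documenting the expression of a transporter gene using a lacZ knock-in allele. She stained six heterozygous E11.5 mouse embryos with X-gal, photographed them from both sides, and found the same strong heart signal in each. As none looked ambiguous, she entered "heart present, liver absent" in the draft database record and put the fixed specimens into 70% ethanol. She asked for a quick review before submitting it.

The heart entry can stand, but "liver absent" goes beyond what she examined. Surface inspection can miss liver expression, and six matching embryos may simply share the same blind spot. The liver's natural colour and its place right beneath the heart are the likely causes, although that explanation is untested.

She should change the entry to "not detected in whole mount" and section several specimens. Her histology request must explicitly rule out xylene, a routine clearing agent that can remove the blue precipitate. It should specify 20-minute baths of 80%, 95% and three rounds of 100% ethanol, followed by paraffin:alcohol mixtures of 50:50, 80:20, 90:10 and 100:0 for the same time.

Sections of 5 µm spanning both organs should be photographed without counterstain, then with haematoxylin and eosin to identify cells. After verifying that the heart is still blue and a wild-type liver is blank, she should seek intracellular stain on at least two sections, including in sinusoidal erythroblasts. She can then submit the number positive out of those scorable, marked as examined by sectioning.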